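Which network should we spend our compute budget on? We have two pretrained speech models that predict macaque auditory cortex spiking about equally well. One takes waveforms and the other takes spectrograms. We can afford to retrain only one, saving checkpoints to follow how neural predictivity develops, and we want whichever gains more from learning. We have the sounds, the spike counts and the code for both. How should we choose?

Rank them by trained score minus untrained score, building each untrained model with its default initialization over several seeds. Keep fixed preprocessing, but load no trained weights or normalization statistics. Shuffling the pretrained weights instead can erase stimulus information, inflating the gain and possibly changing your winner.

Before ranking, regress the spikes on each model's own input with identical lags. Early untrained layers should roughly match that score. If they are far worse, inspect them for saturated or silent units. Expect the waveform model to gain more, probably partly from learning something like a spectrogram.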